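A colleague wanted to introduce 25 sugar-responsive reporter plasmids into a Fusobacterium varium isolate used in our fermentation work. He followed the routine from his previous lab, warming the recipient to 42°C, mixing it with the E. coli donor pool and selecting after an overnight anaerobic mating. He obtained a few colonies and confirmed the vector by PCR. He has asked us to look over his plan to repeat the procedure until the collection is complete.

He should choose the pretreatment and calculate the scale before repeating anything. A stress that helps conjugation in one bacterium can be useless in another. In the related F. animalis, brief ethanol exposure can give around four times as many transconjugants per recipient, while 42°C offers no established advantage. That knowledge is confined to one strain, so his isolate needs its own comparison.

Using one plasmid, he should divide several independent recipient cultures three ways. One portion gets 12% ethanol for 15 minutes, another gets 42°C for 15 minutes, and the last stays untreated. All are washed before meeting the donor. He should count viable recipients before and after treatment and favor whichever condition produces the most transconjugants per mating, since cell death alone can improve the per-recipient figure. If ethanol kills heavily, he should weaken or shorten the exposure.

For 95% confidence of collecting 25 equally abundant plasmids, he needs about 25 × ln(500), or 155, independent transconjugants. Dividing by his measured efficiency gives the recipients required. At 10^-8, that is roughly 16 billion.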